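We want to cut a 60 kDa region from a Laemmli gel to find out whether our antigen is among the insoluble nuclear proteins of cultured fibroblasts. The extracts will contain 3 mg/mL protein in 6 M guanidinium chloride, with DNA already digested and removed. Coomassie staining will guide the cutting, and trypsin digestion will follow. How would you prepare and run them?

Viscosity is the usual fear with nuclear material, but your DNA will be gone.

Look instead at the extraction solvent, which is chemically at odds with the gel's detergent. When two reagents form a solid at the start of a separation, it is easy to assume that the analyte is trapped too, although whatever migrates away first can still be resolved.

Guanidinium and dodecyl sulfate will form such a solid in your wells. Enough coated protein probably enters ahead of it, so treating it as a failed run would waste usable extract. Recovery hasn't been measured, however, so failing to identify the antigen wouldn't prove its absence.

You can get lanes fit for staining and digestion from about 3 M guanidinium without cleanup. Dilute every extract with an equal volume of water, then add 5 µL of 5× Laemmli buffer per 20 µL, boil and load promptly. Apply 80 V until precipitate is visible and the dye has moved into the stacking gel. Wait for both, turn off the supply, flush each well and replace the running buffer in the gel compartment. Then finish, stain and cut.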